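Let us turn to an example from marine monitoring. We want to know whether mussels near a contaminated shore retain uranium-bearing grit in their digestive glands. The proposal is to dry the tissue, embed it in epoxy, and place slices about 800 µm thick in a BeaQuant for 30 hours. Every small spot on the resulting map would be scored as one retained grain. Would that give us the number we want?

It could give us too many. With quartz in thick epoxy, this detector shows dim hotspots over surface air pockets, and dried tissue offers plenty of places for air to lodge. You might think of rotating the slice to see whether the spots follow, but a hole follows just as faithfully as a grain.

So the first move, for mussels as for minerals, is to polish below approximately 100 µm. In the mineral sections, that leaves hardly any pocket signals.

Then look at the history of the spots. Make 25 bins of 72 minutes, beginning at time zero, and express each bin as a fraction of the spot's total. Averaged over many spots, uranium particles give a horizontal line, dust gives a falling curve, and pockets give a ramp lasting some 4–10 hours, followed by a shelf.

To see whether this carries over to tissue, draw those curves for verified grains, both strong and feeble, for holes far from any grain, and for intact blank resin, all from one run. Only when the holes ramp upward and the others are horizontal do we strike the ramping spots from our score as probable artifacts.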